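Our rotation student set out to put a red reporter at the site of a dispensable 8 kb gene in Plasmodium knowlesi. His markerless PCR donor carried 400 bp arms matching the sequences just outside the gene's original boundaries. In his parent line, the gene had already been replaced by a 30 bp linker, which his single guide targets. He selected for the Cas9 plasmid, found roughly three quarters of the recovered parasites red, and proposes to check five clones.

His plan is sound. Arms of 400 bp lose much of their effectiveness when they lie several kilobases from the cut, and with the full gene present, extending them to 800 bp would have been the first move. His parent line carries only the short linker, however, so both arms adjoin the break and extra length would add little. With three quarters of the parasites edited, five clones are ample. He should proceed, confirming both junctions and loss of the parental linker allele.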